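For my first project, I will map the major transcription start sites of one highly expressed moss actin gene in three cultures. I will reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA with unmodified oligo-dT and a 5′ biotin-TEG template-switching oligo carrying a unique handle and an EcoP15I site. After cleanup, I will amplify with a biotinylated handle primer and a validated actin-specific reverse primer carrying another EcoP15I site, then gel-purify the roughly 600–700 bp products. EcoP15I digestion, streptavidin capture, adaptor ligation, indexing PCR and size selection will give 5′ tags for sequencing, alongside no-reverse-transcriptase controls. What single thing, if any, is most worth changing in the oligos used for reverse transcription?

The main way your experiment could mislead you is by producing a convincing tag from somewhere other than a true start site. Reverse transcriptase can switch templates at a broken RNA end, or the template-switching oligo can invade the growing cDNA at a complementary sequence. However, your RNA is intact, and selecting 600–700 bp products excludes substantially truncated copies. An artefact would have to arise close to the real start and compete with abundant full-length actin cDNA, on which switching is favoured by the cap. That could complicate minor peaks, but is unlikely to displace the major ones.

Repeated switching could add tandem copies of the handle and spoil your short tags, but the 5′ biotin-TEG already suppresses this. Leftover biotinylated oligo could compete for streptavidin, but cleanup and gel purification both come before capture.

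The unmodified oligo-dT might look like the remaining gap, since it can take part in primer-derived side products. It carries no amplification handle, though, and your PCR uses an actin-specific reverse primer. Short side products that did amplify would be removed on the gel, so blocking its 5′ end would gain you little. Priming at internal A-rich stretches is also harmless here, because any cDNA that spans your reverse primer site and reaches the cap reports the same start.

You could add a unique molecular identifier to correct for PCR duplicates, but 200 ng of poly(A) RNA contains on the order of a hundred billion transcripts. Even with inefficient switching, a highly expressed actin will supply far more founding molecules than you need, so chance amplification of a few should not create a major peak. Your three cultures will show whether the pattern is reproducible.

For mapping the major start sites of this gene, the risk from these oligos is low, and I would go ahead with them unchanged.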